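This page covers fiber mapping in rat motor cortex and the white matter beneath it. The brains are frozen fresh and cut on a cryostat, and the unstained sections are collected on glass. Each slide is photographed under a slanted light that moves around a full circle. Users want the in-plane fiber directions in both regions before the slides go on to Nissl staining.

1. Scan the sections as they are. Gray matter signal drops when paraffin sections are dewaxed, but these are fresh-frozen, so there is no wax to preserve.
2. Clean the glass to prevent artifacts, then image at about 45° in 10–15° steps with one unsaturated exposure, keeping frames comparable.
3. Divide by blurred, normalized diffuser images from matching angles to even out the illumination.
4. Convert opposite peaks to orientations with (φ₁ + φ₂)/2, modulo 180°. Check cortical coherence separately, because white matter cannot vouch for it.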